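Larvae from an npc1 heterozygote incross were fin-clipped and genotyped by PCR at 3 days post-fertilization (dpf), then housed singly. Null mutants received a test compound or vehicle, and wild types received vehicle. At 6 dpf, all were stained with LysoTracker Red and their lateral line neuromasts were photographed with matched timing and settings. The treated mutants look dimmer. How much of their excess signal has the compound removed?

Start with what produces a group's average brightness. Let untreated mutants average M and normal larvae average W. If a fraction p of a group is truly mutant, an inactive compound gives an expected brightness of T = pM + (1 − p)W.

Define the fraction of excess signal removed as R = (M − T)/(M − W). Substitution gives R = 1 − p, so stray siblings can imitate rescue.

That danger arises when mutants are picked by fresh staining at 3 dpf, when they are only slightly brighter than siblings. Such sorting needs about two hours in dye-free water, after which mutant olfactory placodes remain bright.

Here, PCR established every genotype. Thus p = 1, an inactive compound has an expected R of zero, and the ordinary comparison is right.

Subtract background, average the neuromasts within each larva, and calculate the three group means. Report R with a confidence interval, treating larvae as the replicates. Because neuromasts touch the water directly, a response does not establish benefit to internal organs.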